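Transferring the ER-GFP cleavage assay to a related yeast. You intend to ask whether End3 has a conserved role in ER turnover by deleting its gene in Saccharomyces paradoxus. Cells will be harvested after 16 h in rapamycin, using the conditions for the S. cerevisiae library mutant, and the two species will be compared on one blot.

Dead cells can masquerade as a conserved defect. Fresh S. cerevisiae end3Δ cells are too damaged for this assay, and the healthier library strain misleads, judging by unquantified observations of that strain alone. Whether S. paradoxus suffers too is unknown.

Count dead cells in two fresh knockouts per species after 3 and 16 h in 200 ng/mL rapamycin. If they survive, run the blot. If they die, treat End3/Pan1 degron strains with 250 μM IAA for 90 min, add rapamycin and score Atg40-Atg11 colocalization at 3 h, requiring live cells and a rise in vehicle controls.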